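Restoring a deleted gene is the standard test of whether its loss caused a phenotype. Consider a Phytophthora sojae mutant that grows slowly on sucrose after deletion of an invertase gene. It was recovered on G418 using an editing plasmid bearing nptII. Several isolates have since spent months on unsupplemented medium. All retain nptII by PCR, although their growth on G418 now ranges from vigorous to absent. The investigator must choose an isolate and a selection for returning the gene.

G418 can serve twice, provided that silencing of the resident marker is complete. Retained DNA does not prevent new nptII from conferring resistance, whereas residual expression generates abundant false positives. An isolate therefore qualifies by meeting three conditions. It makes no growth on 50 μg/ml G418. It lacks detectable nptII transcript when actin and a resistant control amplify properly. Its protoplasts, given no DNA, regenerate well but form no colonies under selection. Transform that isolate with the gene and fresh nptII at the same drug concentration. Because the supporting evidence is narrow, validate every recipient.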